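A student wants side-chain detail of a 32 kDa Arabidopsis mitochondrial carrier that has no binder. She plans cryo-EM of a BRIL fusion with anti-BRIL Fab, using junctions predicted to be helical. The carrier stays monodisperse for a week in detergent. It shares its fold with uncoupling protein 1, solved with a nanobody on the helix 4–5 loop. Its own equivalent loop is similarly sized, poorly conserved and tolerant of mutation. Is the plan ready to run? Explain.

Model answer: Instability in detergent is the usual fear, but a week of monodispersity is ample for making grids.

The weaker point is that the object's orientation will be inferred from an appendage. This works only while the two move as one, since any play between them becomes blur in the average. The appendage here is BRIL with its Fab, and a junction predicted to be helical can still bend. Such bending probably explains why carefully designed fusions can give coarse maps, so she risks losing the side chains she wants.

She should first try borrowing the relative's epitope. After superposing the structures, she replaces about 20 residues with the donor loop, crossing over where the backbones agree, keeping the register and adding no linkers. She also copies neighbouring residues that support the loop or touch the nanobody. She then adapts the nanobody's framework to bind the universal Fab, NabFab, adds the anti-Fab nanobody, and confirms that all four coelute.

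Transfer to a plant carrier is plausible but untested. She should therefore compare expression and transport with wild type, and look for side chains in the carrier's own helices in a pilot map, keeping BRIL in reserve.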